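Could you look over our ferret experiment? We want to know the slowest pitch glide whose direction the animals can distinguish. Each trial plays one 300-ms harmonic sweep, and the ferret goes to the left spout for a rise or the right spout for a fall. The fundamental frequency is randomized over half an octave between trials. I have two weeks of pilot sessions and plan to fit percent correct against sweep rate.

Listeners labeling a lone sweep answer partly by its overall height, so high sounds, including steep falls that start high, attract "rise" responses. Randomizing frequency makes that habit useless without stopping it. Check your ferrets by plotting each direction's accuracy against base frequency and rate. Opposite frequency slopes, or worsening steep falls, reveal it.

Preferably, retrain them on odd-one-out trials. Play a reference, then its copy and its reversal in random order, all spanning one frequency range, and reward choosing the reversal. Overall height then favors neither answer, although success shows only discrimination.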